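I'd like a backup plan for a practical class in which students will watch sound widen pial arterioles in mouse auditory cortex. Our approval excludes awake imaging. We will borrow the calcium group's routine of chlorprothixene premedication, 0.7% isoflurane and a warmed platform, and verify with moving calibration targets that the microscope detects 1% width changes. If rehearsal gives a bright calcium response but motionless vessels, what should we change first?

The usual suspect would be inadequate resolution, but your calibration will deal with that.

I would question the borrowing. A drug routine chosen for one readout has only had to spare that readout. It may suppress a process further downstream without its regular users ever having cause to notice.

The calcium group needs responsive neurons, whereas you also need responsive arterial muscle. Chlorprothixene can leave wide-field calcium looking almost normal while removing most or all of the dilation, possibly by blocking alpha-1 adrenergic receptors on that muscle. The effect may persist when isoflurane is added. Your students could leave believing that active cortex doesn't alter its blood supply, and a longer sound is unlikely to help. The evidence is limited and other labs' experience is mixed, so let a rehearsal decide.

Drop the premedication first, using a mouse that hasn't received it. Induce briefly and maintain about 1% isoflurane, confirming adequate anaesthesia. Don't compensate for the missing sedative with much more gas, since responses reportedly diminish above about 1.5%, probably because the vessels are already wide. Once resting diameter is stable, present 2 seconds of 80 dB white noise, interleaved with silent trials. The averaged dilation should clearly exceed the silent fluctuations. It will peak later than in an awake mouse, so set the class's recording length and trial spacing from those rehearsal traces.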